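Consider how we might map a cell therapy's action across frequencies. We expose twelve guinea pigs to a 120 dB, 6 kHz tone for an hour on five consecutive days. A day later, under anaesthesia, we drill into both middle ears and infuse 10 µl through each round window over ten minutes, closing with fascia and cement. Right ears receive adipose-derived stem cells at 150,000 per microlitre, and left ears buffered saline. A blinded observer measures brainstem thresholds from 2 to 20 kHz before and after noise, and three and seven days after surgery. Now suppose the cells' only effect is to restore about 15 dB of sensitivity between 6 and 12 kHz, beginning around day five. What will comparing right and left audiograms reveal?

The surgery itself could raise thresholds through drilling noise, perilymph displacement and middle ear fluid. Both ears get the same procedure and volume, however, so that loss should cancel on average. It would hide the benefit only if it pushed thresholds beyond your speaker's output or left little function to recover, which is unlikely with a slow infusion and a sealed window.

Your 10 µl also exceeds the scala tympani volume, so some cells could pass through the cochlear aqueduct into the cerebrospinal fluid and reach the left ear. To erase the contrast, that heavily diluted fraction would have to work nearly as well as the direct dose, which is improbable.

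You should therefore see similar right and left audiograms before noise, after noise and on day three, possibly with a shared postoperative loss. On day seven, right thresholds should be about 15 dB lower from 6 to 12 kHz, with no systematic difference elsewhere. If paired differences scatter by roughly 10 dB, twelve animals give a standard error near 3 dB, so the band should be clear. Your schedule will place its onset only between days three and seven.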